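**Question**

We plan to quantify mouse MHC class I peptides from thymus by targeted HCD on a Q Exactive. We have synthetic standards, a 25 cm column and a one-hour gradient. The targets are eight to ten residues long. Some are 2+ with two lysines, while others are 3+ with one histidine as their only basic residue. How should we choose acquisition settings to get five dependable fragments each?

**Best answer**

Your targets differ in kind, so be wary of any value entered once for the whole list. Candidates that naturally work elsewhere in the range will come out looking worse. In cell fusion assays, for instance, peptide rescue of a shortened receptor is underestimated on the intact receptor's timetable, probably because it engages more slowly.

Your borrowed timetable would be the default collision energy, and I suspect it would make the 3+ peptides seem scarce or absent.

With human HLA ligands on an Exploris 480, a precursor whose charge exceeds its Arg, Lys and His count can do best at a normalized energy in the mid-teens, against a default of 30. A proton without a basic side chain to hold it is probably responsible. Even the fifth strongest fragment can peak that low, so your five-fragment requirement is no reason to stay in the twenties.

Those numbers need remeasuring on your instrument. Infuse the standards and go from the lowest available energy to about 42 in steps of 2, taking five scans each in random order. Ignore precursor-derived ions and fragments under three residues, and keep the energy that maximizes the fifth-ranked fragment.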